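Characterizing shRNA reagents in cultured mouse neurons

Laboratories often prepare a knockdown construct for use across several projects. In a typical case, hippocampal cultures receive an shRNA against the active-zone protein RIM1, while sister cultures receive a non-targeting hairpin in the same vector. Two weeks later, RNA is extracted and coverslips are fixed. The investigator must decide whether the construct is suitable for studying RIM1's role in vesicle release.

A useful characterization covers the target's functional partners from the outset. Sustained depletion of one release component can lower another almost as effectively as direct silencing, a change that target assays and off-target searches overlook. In fly motor neurons, Rbp RNAi reduces unc-13 mRNA by around half and also lowers cac and Rim. That evidence is limited, and the pattern in mouse cultures must be determined by measurement.

For RIM1, assay Munc13-1, RIM-BP2, RIM2 and the CaV2.1 and CaV2.2 channels. Express each transcript as E^(control Ct − knockdown Ct), where E is amplification per cycle, and normalize to the geometric mean of this term for stable references. Prepare enough independent cultures to detect losses of 30–50%. A partner is considered intact only when its confidence interval excludes a meaningful decline.

Examine protein by integrating partner fluorescence within Bassoon-marked active zones, preferably with a Munc13-1 knockdown for comparison. A construct that lowers partners should be documented as producing a combined perturbation. A second, non-overlapping shRNA addresses off-target silencing, while re-expressing the depleted partner helps separate the contributions to release.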